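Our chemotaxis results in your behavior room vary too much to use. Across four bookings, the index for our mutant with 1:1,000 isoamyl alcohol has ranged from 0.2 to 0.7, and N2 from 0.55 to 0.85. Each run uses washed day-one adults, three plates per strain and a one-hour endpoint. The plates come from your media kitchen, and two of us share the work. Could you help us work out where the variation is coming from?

My first suspect is plate age and moisture, followed by differences in handling and in the worms' condition. Since N2 varies too, start by lining up the four runs by operator, plate batch and time of day. If the strains rise and fall together, look for a shared cause. If plates within a run disagree just as much, look at worm numbers and loading.

1. Plates may differ in wetness, which changes how easily worms leave the origin. Ask the kitchen for a single batch with its pour date, use plates at a fixed age, and bring them to room temperature and dry them for the same time.
2. Your techniques may differ, particularly in leftover bacteria and time spent in buffer. Agree on three gravity washes, a fixed interval of about 15 minutes from harvest to plating, and the same wicking and scoring rules. Load 100 to 200 worms per plate.
3. Culture history changes odor responses. Grow synchronized worms at 20°C and a similar density, without starvation or contamination for at least two generations. If the mutant varies independently of N2, check whether it develops more slowly.
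4. The room may differ between bookings. Put a temperature and humidity logger beside the plates, keep away from vents and sunlight, and check whether the previous user worked with odorants. Alternate plate orientation and include a solvent-only plate, which should score near zero.
5. The odorant dilution may drift. Make it fresh in ethanol each day, and spot it and the azide just before starting.

The quickest test is one booking in which you both assay the same N2 population on older and newer plates, with three plates per combination. That separates operator from plate effects in twelve plates. If all agree, concentrate on the cultures and room conditions.

Some daily variation will remain, so score blind and compare the mutant with same-day N2, treating days as replicates. Your existing data may already be usable that way if the mutant is consistently lower.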